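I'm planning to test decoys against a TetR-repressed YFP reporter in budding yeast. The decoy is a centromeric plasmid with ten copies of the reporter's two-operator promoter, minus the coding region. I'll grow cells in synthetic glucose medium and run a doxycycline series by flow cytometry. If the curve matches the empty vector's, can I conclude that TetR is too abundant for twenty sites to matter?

Best answer. You would be judging all twenty-site decoys from a single arrangement. A trap can fail because its target is plentiful, or because its sites are poorly filled, as may happen when they share DNA with other busy proteins.

Your promoter copies can still attract transcription machinery without a coding region. If that hampers TetR, which is an unproven idea, you could overestimate the repressor pool and abandon a workable approach.

In E. coli, taking operators out of their promoters makes the same number sequester TetR better. Binding of a related regulator in yeast points the same way, but your circuit needs its own check. Make a twenty-operator array with varied 10–30 bp spacers, no promoter elements and a downstream terminator. Run it on the same backbone beside your promoter array and empty vector, with additional low doxycycline doses. If context is limiting your decoy, the bare version should raise uninduced YFP, cut fold induction and respond to less doxycycline. If neither array does anything, try longer bare arrays before settling on abundance as the explanation.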